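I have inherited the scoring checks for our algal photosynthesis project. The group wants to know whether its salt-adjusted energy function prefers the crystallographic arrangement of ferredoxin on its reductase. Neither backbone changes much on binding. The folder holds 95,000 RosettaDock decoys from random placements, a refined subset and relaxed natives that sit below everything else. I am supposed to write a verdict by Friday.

I notice that only the native was handed its funnel. A deeper rival could have escaped all 95,000 short searches, and splitting the run or polishing its winners would never show that.

I therefore need low-resolution replica exchange before refinement, so that poses can leave one site when hot and settle elsewhere when cold. I will run four independent three-temperature simulations, drop the hottest level and interchain scores above +10, and refine the remainder just like the native. I will pass the function provisionally only if the searches converge and the native stays clearly lowest.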